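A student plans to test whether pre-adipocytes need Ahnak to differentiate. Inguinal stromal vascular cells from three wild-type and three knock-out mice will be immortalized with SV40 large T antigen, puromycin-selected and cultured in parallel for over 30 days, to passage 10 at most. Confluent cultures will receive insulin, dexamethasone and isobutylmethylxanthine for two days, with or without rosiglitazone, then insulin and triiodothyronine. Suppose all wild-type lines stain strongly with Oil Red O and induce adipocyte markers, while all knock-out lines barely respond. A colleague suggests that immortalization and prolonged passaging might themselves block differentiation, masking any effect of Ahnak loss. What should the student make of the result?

Large T antigen and extended culture can reduce adipogenic capacity, so the colleague's suggestion is reasonable in principle. If they had blocked differentiation here, however, the wild-type lines would have failed too. Those lines underwent the same immortalization, selection and passaging, yet all accumulated lipid and induced adipocyte markers. Nothing has been masked, because the difference is plainly visible. An individual line might lose competence by chance, but that is an unlikely explanation for three independently derived knock-out lines failing while all three controls succeed.

The student should conclude that these pre-adipocytes need Ahnak to differentiate efficiently under these conditions, and that activating PPARγ with rosiglitazone does not overcome the defect.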